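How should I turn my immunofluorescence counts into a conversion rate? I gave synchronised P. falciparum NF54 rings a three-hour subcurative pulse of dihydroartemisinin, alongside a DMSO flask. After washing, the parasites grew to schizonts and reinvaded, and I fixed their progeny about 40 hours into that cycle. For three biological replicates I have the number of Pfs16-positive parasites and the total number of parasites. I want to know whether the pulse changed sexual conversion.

**Best answer:** You can use the counts you have. For each flask, calculate percentage conversion as 100 × Pfs16-positive parasites / all parasites scored. Divide the treated value by the DMSO value within each replicate, then report the three ratios with their mean and spread. Keep the same threshold for a positive cell in both arms.

There is one design in which this stain needs extra caution. When rings receive dihydroartemisinin and those very parasites are stained within the same cycle, the Pfs16-positive fraction can rise without any detectable increase in developing gametocytes. The drug may switch on some gametocyte genes in cells that go no further, so a rise there needs confirmation by morphology or an independent reporter.

Your parasites reinvaded before you fixed them, which means you scored the generation after exposure. At that point Pfs16 agrees with reporters and Giemsa counts, and it is a reasonable measure of conversion. Go ahead with the calculation, and describe the result as conversion in the cycle following the pulse.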